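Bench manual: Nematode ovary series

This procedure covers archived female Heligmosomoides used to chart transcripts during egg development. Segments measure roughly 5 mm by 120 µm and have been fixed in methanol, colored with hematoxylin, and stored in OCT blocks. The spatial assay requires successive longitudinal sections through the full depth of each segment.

Routine block alignment ignores how the worm froze, and a hidden 1.4° slope eliminates every end-to-end section.

1. Section blank OCT on the chuck until flat, to establish the cutting plane.
2. Keep head angle and chuck rotation unchanged, so that plane holds.
3. Strip the cold segment of old OCT and lay it fully against this surface, which levels the tissue itself.
4. Freeze it immediately under chilled OCT to secure it, then cut.

RNA safety is only lightly tested, so first compare integrity in moved and unmoved spares.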